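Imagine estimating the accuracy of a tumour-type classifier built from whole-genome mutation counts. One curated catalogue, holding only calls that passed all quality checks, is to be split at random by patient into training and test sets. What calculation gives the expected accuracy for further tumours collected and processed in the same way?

A caller's output consists of passing calls plus failed calls. Training on the first and predicting from both can collapse accuracy, sometimes mostly through one artefact. In this catalogue the failed term is zero on both sides of the split, so that mismatch cannot occur and no class needs removing.

Random splitting makes test patients draws from the training population. Each is classified correctly with probability p, so the number correct, k, among n patients is binomial. It follows that k/n estimates p. Fit on the training set, score the test set once, and report k/n with a binomial confidence interval.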